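How can a correct count give the wrong amount? I have been reading about recovering bacterial genomes from mostly mammalian DNA. Discard whatever aligns to the host, and the rest looks like the bacterium. Host repeats slip through, though, so there is less bacterial sequence than the tally promises.

Then there are magnetic nanoparticles, which warm citric acid can partly eat away. Their lost iron stays in the liquid and registers in elemental analysis, making each gram of particles seem a poorer heater. Both methods admit material that cannot do the job, and later calculations inherit the error.

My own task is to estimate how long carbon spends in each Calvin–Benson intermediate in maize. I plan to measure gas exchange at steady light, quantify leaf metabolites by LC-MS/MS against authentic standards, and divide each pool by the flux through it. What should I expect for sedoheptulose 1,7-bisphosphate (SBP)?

Flux belongs only to the cycling molecules, much as heating belongs to the intact particles. My numerator, like the non-host tally, takes in everything that passes the analytical filter. For maize SBP, most of that stays unlabelled in ¹³CO₂. I should therefore expect a residence time several times too long, and might wrongly picture carbon queuing at SBPase.

The intruders in my reading have been identified, whereas mine could be a separate SBP pool or a compound with matching retention, mass and fragments. Better standards would resolve neither, so I need to measure participation directly.

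I'll supply humidified air with ambient-level ¹³CO₂, freeze unshaded leaves at intervals from ten seconds to an hour, and check that SBP's product labels strongly. Assuming that only the active pool turns over, I'll multiply total SBP by its plateau fraction of labelled molecules before dividing by flux, and record both residence times.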